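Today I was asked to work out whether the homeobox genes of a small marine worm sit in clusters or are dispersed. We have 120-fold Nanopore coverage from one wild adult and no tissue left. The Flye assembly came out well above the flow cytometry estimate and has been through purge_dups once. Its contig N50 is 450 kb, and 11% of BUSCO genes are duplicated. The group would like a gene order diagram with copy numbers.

I can't read gene order from this draft yet. Its size and duplication suggest that divergent alleles assembled separately, forking the graph and ending contigs. An intact cluster could look dispersed, and alleles could pass for paralogs. Purging again would leave those breaks, so I need to change what Flye receives.

I'll align the reads to the full draft, flagged haplotigs included, with LAST and last-split. Reads assigned to haplotigs go, and everything else, even unaligned reads, enters a fresh Flye run. I'll repeat the flagging, filtering and assembly until purge_dups finds no haplotigs. Its cutoffs need resetting each time, because filtered regions will drop to about 60-fold.

Then I'll pick the saved round that best combines high N50 with low BUSCO duplication and preserved completeness. That may be an early one. The approach has little testing outside tunicates, so it must beat our once-purged draft.

After polishing, I'll check for full depth across the homeobox loci using the original reads. Then I can draw the diagram, labeled as a mosaic of both haplotypes.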